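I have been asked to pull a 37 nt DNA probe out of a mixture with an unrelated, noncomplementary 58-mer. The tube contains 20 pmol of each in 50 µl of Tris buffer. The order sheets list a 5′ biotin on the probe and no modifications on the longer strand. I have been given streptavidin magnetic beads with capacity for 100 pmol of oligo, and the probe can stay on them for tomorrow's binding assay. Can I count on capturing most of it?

The biotin is what matters here, because capture depends on the tag. I would worry about losing a 37-mer if I were driving it onto SPRI beads with PEG and isopropanol, where binding drops sharply for shorter strands. Streptavidin holds a short biotinylated oligo readily, and I have fivefold excess capacity, so I expect to capture most of it. I will follow the usual instructions: equilibrate the beads, bind in the recommended salt buffer for 15 minutes with rotation, and wash three times to remove the untagged 58-mer.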